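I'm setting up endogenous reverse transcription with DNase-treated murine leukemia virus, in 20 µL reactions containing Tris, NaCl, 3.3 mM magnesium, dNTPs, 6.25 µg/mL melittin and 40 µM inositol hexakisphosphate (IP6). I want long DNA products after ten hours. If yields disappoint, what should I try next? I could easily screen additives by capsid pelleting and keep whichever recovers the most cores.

Best answer: That screen would select for staying assembled, when you want a finished product. Wherever a test asks less than the real task does, treatments can pass it and still fail the task. People screening protein cryoprotectants meet this when a little soap-like additive keeps light scattering steady after thawing, although nearly all the protein has already aggregated.

A heavy capsid band could reassure you just as falsely as their flat trace. It would steer you towards millimolar IP6, where recovery is excellent, although synthesis falls above about 160 µM.

What your recipe lacks is ribonucleotides. Nobody knows why, but IP6 and dNTPs alone support little synthesis in this system. Add 6.7 mM ATP, or the same concentration of CTP, from a neutralized stock. Don't substitute GTP or UTP, which preserve cores without restoring yield. Leave IP6 at 40–80 µM and magnesium unchanged, judge the result by late-product qPCR, and confirm long DNA by endpoint PCR.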